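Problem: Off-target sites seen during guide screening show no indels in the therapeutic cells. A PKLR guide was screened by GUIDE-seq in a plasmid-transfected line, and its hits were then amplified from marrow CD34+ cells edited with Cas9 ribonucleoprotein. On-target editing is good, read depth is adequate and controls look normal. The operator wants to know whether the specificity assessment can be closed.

Off-target sites can change rank between cell systems, and tag-based discovery overlooks some infrequent breaks. A wholly negative hit list is therefore compatible with real editing elsewhere in the marrow cells.

Action: Keep the assessment open and widen the panel.

1. Run a genome-wide homology search, tolerating up to three mismatches in the PAM-proximal 19 bases.
2. Combine all matches with the existing hits, including matches that showed nothing during screening.
3. Most importantly, deep-sequence the full set in CD34+ cells prepared with the planned enzyme, dose and delivery. Compare each amplicon with its matched control, and reproduce low signals in other donors.
4. For positive sites, test whether high-fidelity Cas9 removes the signal without sacrificing target editing, template insertion or viability.

Reporting: For now, write that the tested sites lacked detectable indels and that others could be edited. Include the selection method, site count per nuclease and detection threshold.

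Caution: This failure is thinly documented, and only testing will show whether your guide is affected. The wider panel is still incomplete, and short amplicons miss large deletions and rearrangements.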